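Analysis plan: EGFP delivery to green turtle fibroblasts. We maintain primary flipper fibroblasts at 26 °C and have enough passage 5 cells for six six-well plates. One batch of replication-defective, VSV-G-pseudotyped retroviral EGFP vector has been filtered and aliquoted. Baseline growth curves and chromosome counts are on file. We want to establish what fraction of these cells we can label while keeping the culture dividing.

Infection temperature will be the primary factor. Infecting only at 26 °C would probably understate achievable delivery, because this mammalian vector works poorly in the cold, whereas sea turtle fibroblasts can tolerate a night at 37 °C.

At biosafety level 2, triplicate wells at 40% confluence will receive 1 mL supernatant, 1 mL complete medium and 6 µg/mL polybrene. Plates will spend 16 hours at 26, 30 or 37 °C in humidified 5% CO₂, then return to 26 °C in fresh medium. Each temperature will include vector-free wells with and without polybrene, separating reagent toxicity from heat injury.

On days three and seven, we will calculate efficiency as viable EGFP-positive cells divided by all viable cells. We will adopt the condition yielding the most viable fluorescent cells that resume dividing, and check their chromosome counts against baseline.

We expect 37 °C to perform best, labelling perhaps a third of cells, although that figure is weakly supported. If warming causes damage, we will shorten it or use 30 °C. Routine culture will remain at 26 °C.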